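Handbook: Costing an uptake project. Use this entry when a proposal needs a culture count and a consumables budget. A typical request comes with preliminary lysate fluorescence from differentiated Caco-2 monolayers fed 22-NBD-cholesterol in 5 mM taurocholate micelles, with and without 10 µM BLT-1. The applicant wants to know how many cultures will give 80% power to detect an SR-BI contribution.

The usual approach feeds the preliminary difference into a power calculator, but here that budgets for chasing noise. Expect essentially no BLT-1 effect with NBD, against a loss exceeding 60% with 21-methylpyrenyl-cholesterol.

1. **Fund a better tracer first.** Order the pyrene analogue or radiolabelled cholesterol, because no culture count recovers activity that the probe hides.
2. **Confirm that it needs micelles.** Compare lipid mixtures at 2 and 5 mM taurocholate, using 5 µM probe for three hours. Little increase suggests entry that bypasses the carrier.
3. **Repeat the inhibitor pilot with old and new tracers.** The evidence is narrow and other labs' findings are mixed, so your own cells must supply the effect size.
4. **Cost the responsive assay.** Start from n ≈ 16s²/Δ² independent cultures per group, where s is its standard deviation and Δ its drop. Refine small answers with a t-based calculation, as this shortcut underestimates them.
5. **Budget for validating any NBD passive control.** Include carrier, ezetimibe and SR-BI or NPC1L1 knockdown tests. High ezetimibe doses can suppress its uptake in Caco-2, as can deleting SR-BI in mouse macrophages.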